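When a molecule survives an attack, should we credit the molecule or its surroundings? The protease inhibitor PAI-1 is stored in concentrated ammonium sulfate. Challenge it with copper there and it appears resistant, although it is readily inactivated in less salt. Perhaps salt steadies the protein or loosens copper binding. Either way, an abundant bystander can soften a treatment.

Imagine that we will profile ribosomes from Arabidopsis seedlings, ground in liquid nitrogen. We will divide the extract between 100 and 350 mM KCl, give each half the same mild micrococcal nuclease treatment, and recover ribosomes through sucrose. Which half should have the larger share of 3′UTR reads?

Once again, a nominally equal attack takes place in unequal amounts of salt, and may not be equally effective. Read nuclease for copper, and vulnerable RNA fragments for PAI-1. If you expected the salty half to be cleaner, you might mistake extra surviving fragments for tightly bound, translating ribosomes.

The analogy cannot tell us which fragments are vulnerable. In human and fly cells, 3′UTR footprints can tolerate salt while being lost to digestion sooner than coding ones. Their share is then higher at 350 mM, plausibly because the nuclease works more slowly. I would suspect the same in seedlings, but laboratories disagree even about animal cells.

Handle salt, then, as part of the digest, and don't rely on it as a wash. Run a nuclease series at each concentration and compare gradients and footprint lengths. If enzyme activity is responsible, the gap should close at matched digestion.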